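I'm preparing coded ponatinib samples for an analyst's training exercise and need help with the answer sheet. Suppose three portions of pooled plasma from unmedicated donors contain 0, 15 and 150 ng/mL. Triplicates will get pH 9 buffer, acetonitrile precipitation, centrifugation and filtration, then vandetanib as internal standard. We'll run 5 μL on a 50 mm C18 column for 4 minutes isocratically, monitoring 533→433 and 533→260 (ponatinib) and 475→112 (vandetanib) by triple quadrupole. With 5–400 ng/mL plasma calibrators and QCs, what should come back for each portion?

Let's imagine the analyst's numbers disagree with our sheet even though the calibrators and QCs passed, and work backwards to what could have slipped through.

We might first suspect a native plasma compound being counted as drug or internal standard, since the extract is crude and the run is short. To pass as ponatinib, it would need the same retention time, a precursor at 533, and fragments at both 433 and 260 in the right ratio. It would also need a signal worth about 5 ng/mL to make our zero quantifiable, or over 2 ng/mL to push the low sample 15% high. That is very unlikely in unmedicated donors. An interferent at 475→112 would have to be a sizeable fraction of the added vandetanib, and with a common pool it would affect the calibrators equally. Our zero portion also shows us the ponatinib background directly.

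Next we could consider carryover into the zero, which passing QCs wouldn't reveal. Reaching 5 ng/mL would take about 1.3% carryover from the top calibrator, or over 3% from the 150 sample. That is high for a working needle wash, and it would show as a peak that fades across successive zero injections.

The step our controls really can't see is our own spiking and coding. A swapped label or wrong dilution would be measured perfectly and still disagree with the sheet. That is the likeliest explanation for our imagined failure, but it is an ordinary slip that a checked preparation record makes improbable, and nothing in this plan invites it.

So we write that the zero portion should show no ponatinib peak and be reported as not detected, below the 5 ng/mL quantification limit. The others should return about 15 and 150 ng/mL, with ±15% windows of roughly 12.8–17.3 and 128–173 ng/mL. Both should show the two ponatinib transitions together in the calibrators' ratio, and vandetanib should appear at a similar level in all three.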